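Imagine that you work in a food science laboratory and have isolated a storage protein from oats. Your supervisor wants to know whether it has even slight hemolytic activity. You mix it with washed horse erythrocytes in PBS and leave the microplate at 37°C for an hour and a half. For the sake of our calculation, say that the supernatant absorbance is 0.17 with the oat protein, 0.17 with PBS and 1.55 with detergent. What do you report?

Many of you will say zero. Yet all you have shown is that lysis was no greater than in PBS, and PBS can be hard on washed cells. Adding a protein often spares them, so part of that 0.17 could be the oat protein's own doing, on top of a smaller background.

To find out, repeat the plate with bovine serum albumin in the same buffer at the same molarity. Include a mass match too if the sizes are very different. Albumin now defines zero, and percent hemolysis is 100 × (A_oat − A_albumin) / (A_detergent − A_albumin).

Suppose albumin were to read 0.05 with everything else unchanged. You would have 0.12 divided by 1.50, or 8%, which is above the usual limits of 2 to 5%. Were it to read 0.17, your zero would hold. These numbers are only illustrations, and the evidence is too thin to predict your gap, so measure it and report PBS as well.

Finally, oat protein might just be a poorer protector. Confirm any small excess with increasing doses and another inert protein.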